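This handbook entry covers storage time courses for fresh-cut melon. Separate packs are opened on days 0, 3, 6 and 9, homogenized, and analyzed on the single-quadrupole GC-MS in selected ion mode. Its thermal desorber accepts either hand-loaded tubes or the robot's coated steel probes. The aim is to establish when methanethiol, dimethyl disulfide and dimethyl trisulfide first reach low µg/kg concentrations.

1. Replace the robot's probe with one thin-film SPME device and one glass-jacketed PDMS stir bar. Even carbon-coated steel can leave methanethiol undetected, and steel probes may boost polysulfide peaks. Ion selection cannot restore thiol lost during sampling.
2. Bake both under nitrogen at 230 °C for one hour initially and three between uses, to limit carryover.
3. Fix both above 3 g of homogenate and internal standard in a capped 20 mL vial. Constant height keeps the days comparable.
4. Allow 150 minutes at 40 °C without agitation. Cooler extraction recovers less, while stillness is merely a precaution against oxidation.
5. Load both into a single tube for splitless desorption at 240 °C, because the weak thiol signal benefits from their combined uptake.
6. Calibrate in melon to account for matrix effects.
7. Before reporting, run a methanethiol-only spike around 10 µg/kg, checking for a clear peak and unchanged polysulfides. Outside findings conflict, and limits from high-resolution instruments may not transfer to our quadrupole.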